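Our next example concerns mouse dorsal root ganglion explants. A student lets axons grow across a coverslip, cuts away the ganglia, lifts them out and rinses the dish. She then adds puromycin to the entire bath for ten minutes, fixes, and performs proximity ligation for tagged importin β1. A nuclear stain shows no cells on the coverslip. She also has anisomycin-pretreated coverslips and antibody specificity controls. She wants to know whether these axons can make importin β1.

Ask yourselves what could have supplied labelled protein during those ten minutes. In an intact neuron, the cell body is a candidate. It makes a great deal of protein, and fast transport can move cargo hundreds of micrometres within a short pulse. With connected cell bodies, you would confine puromycin to the axons and test for crossover each way.

Now look at the order of her steps. The ganglia were gone before the puromycin arrived. Anything they exported earlier carries no tag, and no cell bodies remain to make tagged protein. Labelling the whole bath is therefore fine, and she needs no compartments.

She should go ahead with the ordinary analysis. She outlines axons using a tubulin stain, counts puncta per unit axonal area, and compares the result with her anisomycin coverslips across independent cultures. If the density exceeds that background and her specificity controls are clean, she can conclude that these severed axons synthesise importin β1. She should not treat each dot as the position of a ribosome, because tagged chains are released and can move.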